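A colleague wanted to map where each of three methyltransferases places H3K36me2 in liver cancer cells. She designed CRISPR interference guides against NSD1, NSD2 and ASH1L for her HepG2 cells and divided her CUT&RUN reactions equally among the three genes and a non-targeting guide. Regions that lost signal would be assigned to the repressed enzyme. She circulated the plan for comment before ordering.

Confirm that your HepG2 stock expresses each enzyme before assigning any reactions. NSD1 mRNA is nearly absent from this line, at about 1% of the housekeeping transcript TBP or less, despite published knockout phenotypes. Its guides will probably yield only noise and off-target changes, which this plan would label NSD1 domains. Run RT-qPCR and westerns beside a line known to express the targets, include a control without reverse transcriptase, and read the raw Ct values. Move reactions from undetectable enzymes to expressed ones. Keep NSD1 if a correctly sized band disappears on repression.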